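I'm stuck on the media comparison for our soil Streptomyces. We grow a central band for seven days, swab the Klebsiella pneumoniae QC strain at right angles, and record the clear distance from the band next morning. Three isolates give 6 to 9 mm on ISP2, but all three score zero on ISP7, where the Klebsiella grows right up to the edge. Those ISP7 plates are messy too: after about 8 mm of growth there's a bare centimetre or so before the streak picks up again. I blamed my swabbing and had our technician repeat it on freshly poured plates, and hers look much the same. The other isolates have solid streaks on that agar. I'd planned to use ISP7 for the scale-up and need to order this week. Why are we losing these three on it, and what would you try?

You probably haven't lost them. A reproducible bare stretch with only these three suggests a paradoxical zone, or Eagle effect: on ISP7, Klebsiella can grow beside an active Streptomyces yet be inhibited farther out. The cause is uncertain. Possibilities include induced resistance, precipitation of concentrated compound, a limited active concentration range or a local pH shift.

- Rescore whole streaks against a producer-free ISP7 control, recording both edges of each bare or thinned stretch instead of zero. Isolated colonies near the band may be resistant variants.
- Swab in the opposite direction. Real inhibition should recur at a similar distance.
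- Transfer plugs from the inner, bare and outer distances, cut beside the streak, onto a Mueller-Hinton Klebsiella lawn overnight, with uninoculated ISP7 as a control. Clearing around the middle or inner plug supports an inhibitor.
- Check pH at those positions, and repeat with MOPS buffer if it differs.

Keep ISP7 and order enough for a pilot this week. The pattern doesn't establish potency, so compare dilution series of extracts from small cultures in both media before buying in bulk.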